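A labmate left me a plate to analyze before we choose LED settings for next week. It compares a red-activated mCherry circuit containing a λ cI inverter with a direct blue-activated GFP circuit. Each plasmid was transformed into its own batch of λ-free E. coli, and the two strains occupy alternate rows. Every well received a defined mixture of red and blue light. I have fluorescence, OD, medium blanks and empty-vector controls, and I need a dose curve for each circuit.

Seeing an inverter on the plasmid list makes me ask where its repressor ends up. When two circuits share a cell, cI can lower the partner's expression while the inverter's own output is off. That would make a zero-red GFP baseline suspect. Here, though, each plasmid is in its own strain, in separate wells. The GFP cells contain no cI under any lighting, so I have no reason to build an inverter-free control or adjust their baseline.

The ordinary analysis will do. I will subtract medium blanks from fluorescence and OD, divide fluorescence by OD, and subtract the corresponding empty-vector value. Then I will plot each reporter against its own light intensity, using the wells where the other color is zero, and fit a Hill curve for baseline, maximum and half-maximal dose.

The mixed-light wells will show whether either sensor responds to the other color, which is worth a look because strong blue can activate a bacteriophytochrome. For next week I will choose intensities just into each plateau, with little response from the other strain, and report the variation among replicates.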